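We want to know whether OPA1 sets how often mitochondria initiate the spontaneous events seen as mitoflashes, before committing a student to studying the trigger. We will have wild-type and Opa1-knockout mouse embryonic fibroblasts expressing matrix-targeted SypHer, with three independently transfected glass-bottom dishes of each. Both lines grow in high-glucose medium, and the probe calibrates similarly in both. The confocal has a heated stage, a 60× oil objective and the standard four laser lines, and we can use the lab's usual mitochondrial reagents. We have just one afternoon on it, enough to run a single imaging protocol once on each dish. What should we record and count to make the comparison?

The obvious protocol is to film SypHer and count flashes in each line. But the question concerns how often events start, and SypHer reports a later step. In a mitoflash, the membrane potential drops, the respiratory chain pumps protons faster in response, and the matrix becomes briefly more alkaline.

That matters because losing OPA1 also disrupts cristae and can deplete mitochondrial DNA and weaken respiration. In high glucose, the knockouts can look healthy while supporting their membrane potential with glycolytic ATP. Their mitochondria might therefore depolarize just as often, yet produce little alkalinization, though results differ between labs on whether flashes and depolarizations separate in this way. Similar calibration reassures me that the probe responds equally to pH, but not that an event produces an equal pH change. Fewer flashes could send the student after a trigger defect that doesn't exist.

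I need the earlier step, which TMRM should show as an abrupt loss of fluorescence followed by recovery. It can be imaged alongside SypHer with the standard lasers, so it fits in the same afternoon. A lower resting potential would dim it, but fractional drops should remain countable provided the mitochondria load clearly above background.

Fragmentation also affects the count. One event can spread through a fused network, whereas in a knockout it may occupy one tiny fragment. I would count each synchronous, connected drop once and divide by total mitochondrial area and time, since rates per organelle would mostly reflect size. Fragments drifting out of focus worry me less, because they would fade in both channels together.

I would record low, non-quenching TMRM with SypHer at about one frame per second, for equal periods at 37 degrees, alternating genotypes across the six dishes. The comparison would be transient depolarization rates per dish, with SypHer showing what fraction produce a flash. My two checks would be that knockout mitochondria hold enough dye to reveal a drop, and that rates don't climb during illumination. I would commit the student only if the depolarization rate clearly differs. I am confident this is the better count, though three dishes each will resolve only a large effect.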